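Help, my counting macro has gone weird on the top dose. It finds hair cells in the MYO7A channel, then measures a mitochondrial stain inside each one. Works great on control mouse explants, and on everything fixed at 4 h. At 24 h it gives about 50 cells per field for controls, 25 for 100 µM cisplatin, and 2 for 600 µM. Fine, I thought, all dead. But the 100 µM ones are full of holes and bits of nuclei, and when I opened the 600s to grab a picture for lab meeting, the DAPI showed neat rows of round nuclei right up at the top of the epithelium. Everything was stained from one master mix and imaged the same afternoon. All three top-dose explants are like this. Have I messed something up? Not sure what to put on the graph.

I doubt you've messed up. Most likely the 600 µM hair cells are still there, but their MYO7A has faded below your macro's threshold. High-dose cisplatin does this by 24 h, though not by 4 h, probably by blocking protein synthesis. Apoptosis may need new protein too, which would explain why 100 µM destroys more hair cells. Three matching explants and one master mix make a staining accident unlikely.

Turn up the MYO7A contrast, or rescan at high gain, and overlay the macro's outlines. Faint cell bodies around those nuclei mean fading, while bright ones suggest cells are failing your size or shape filter. Check a side view too, since hair cell nuclei should form one inner and three outer rows above the supporting cells. Restaining with phalloidin should settle it by showing bundles and cuticular plates, or scars where cells were lost.

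Then recount every group, scoring a bundle or cuticular plate above an intact nucleus as present, however weak the MYO7A. Redo the mitochondrial measurement with outlines that don't depend on MYO7A, since it currently samples only those two cells.

Present doesn't mean healthy, and supporting cells may be dying underneath, so next time add a viability dye before fixing, or stain for cleaved caspase-3. Give parallel explants 24 h without drug, which should largely restore MYO7A if it has only faded.

For lab meeting, label the axis "MYO7A-positive cells detected per field", flag the top dose, and show the DAPI picture and a manual nuclear count beside it. Don't call it cell death or fit a survival curve yet.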